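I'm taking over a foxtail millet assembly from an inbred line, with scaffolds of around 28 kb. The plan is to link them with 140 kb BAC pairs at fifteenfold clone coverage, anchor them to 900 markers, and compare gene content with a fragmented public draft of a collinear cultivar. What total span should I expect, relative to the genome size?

Each link is about five pieces long. When connections overshoot like that, adjacent pieces needn't join each other at all. They settle into separate chains covering the same ground, and every chain reserves blank space for sequence held by the rest.

Here the BACs would thread roughly every fifth scaffold, so I expect a span well above the genome size, which I might mistake for unassembled repeats. In rice the total can approach double, even with dense ends. For millet it's a suspicion, and I can't give a figure. I'll check a BAC-only build for excess span and for chains whose markers alternate.

For the real build, neighbours must be joined first, and the public draft should do that without new sequencing. I'll find unique anchors and join scaffolds lying consecutively on one of its scaffolds, requiring two pieces of support. I'll borrow order, orientation and rough gaps, but no bases. Then I'll add the BACs, anchor to the markers and measure the span again.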